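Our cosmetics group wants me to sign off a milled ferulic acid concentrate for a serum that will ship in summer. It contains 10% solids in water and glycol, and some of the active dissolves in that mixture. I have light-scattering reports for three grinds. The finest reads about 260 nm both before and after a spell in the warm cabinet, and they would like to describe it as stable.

I cannot sign until I have seen it magnified. The finest grind is the most soluble, so in warmth it could feed needles too sparse for a diluted scattering sample to catch. I don't know whether this material does that, so I will check all three grinds, shaken and undiluted, on wet slides at 200× and 500×. I will look when they are fresh and after ten days sealed at room temperature and 40 °C. Needles beyond 2 µm mean rejection, however steady that 260 nm looks.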